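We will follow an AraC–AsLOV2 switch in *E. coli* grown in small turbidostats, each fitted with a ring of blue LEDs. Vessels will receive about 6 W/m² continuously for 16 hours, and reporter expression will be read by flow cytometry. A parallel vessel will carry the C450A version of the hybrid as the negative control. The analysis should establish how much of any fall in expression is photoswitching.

We expect this exposure to turn the C450A hybrid off as well, so subtracting its response could erase real switching. Our own view is that the domain eventually reaches its lit state without the cysteine.

We will first run C450A and insert-free AraC through the full program, each beside a foil-wrapped duplicate. A light response in the mutant alone disqualifies it, and it will serve as a control only if unchanged. We will calculate switching for each strain as its illuminated signal divided by the signal from its own wrapped vessel.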